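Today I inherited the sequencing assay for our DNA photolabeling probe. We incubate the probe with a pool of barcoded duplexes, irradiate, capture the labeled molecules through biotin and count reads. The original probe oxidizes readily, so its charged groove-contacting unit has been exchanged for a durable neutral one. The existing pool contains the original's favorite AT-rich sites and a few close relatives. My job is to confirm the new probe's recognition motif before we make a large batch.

This pool worries me, because it can only return an AT-rich winner. The charged unit may have done two jobs, holding the probe at those sites and keeping it off guanine-containing ones. With both gone, the best target could be something we omitted because the original ignored it. Keeping the photoreactive group guarantees nothing about location.

I will rebuild the pool with one site per duplex and add single and double GC replacements across the center, labeling positions and flanks. Both probes will see it in the same buffer, alongside a no-probe control. Each gets an exposure that leaves its own best target unsaturated.

For each duplex, I will divide its share of captured reads by its share of input reads, then rank within each probe. Capture does not identify the modified base, so I will also map adducts and check masses on individual duplexes.

The motif carries over only if ranks and attachment sites agree, right down to the original's rejects. I am extrapolating from scant crosslinking evidence, so the preference may well survive.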